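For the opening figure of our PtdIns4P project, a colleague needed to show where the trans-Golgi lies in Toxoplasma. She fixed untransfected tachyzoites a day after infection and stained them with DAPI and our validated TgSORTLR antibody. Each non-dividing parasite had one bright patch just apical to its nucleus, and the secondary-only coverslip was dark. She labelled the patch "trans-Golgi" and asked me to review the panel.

Her label is right. A bright apical patch deserves suspicion when living parasites have expressed plenty of a tight PtdIns4P binder, such as P4M, which can pile dense granule cargo into a vesicle cluster resembling the Golgi. These parasites were untransfected and met the antibody only after fixation, so no probe was present to alter their trafficking. An established marker in the expected position, with a clean background control, supports the ordinary reading. She needs no expression series or cargo comparison for this panel, and can add a scale bar and use it.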